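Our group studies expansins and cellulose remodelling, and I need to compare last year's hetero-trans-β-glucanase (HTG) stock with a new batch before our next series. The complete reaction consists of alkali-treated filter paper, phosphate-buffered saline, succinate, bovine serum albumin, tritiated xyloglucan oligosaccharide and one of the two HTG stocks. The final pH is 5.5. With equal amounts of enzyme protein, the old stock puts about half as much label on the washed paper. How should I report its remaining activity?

Counts on cellulose reflect HTG's own activity multiplied by any stimulation from expansin, and those two factors peak at different pH values. When bacterial expansin is being measured, pH 5.5 hides its effect, so one chooses the pH by the contrast with and without it, usually arriving at 4.5.

Your reactions contain no expansin. You are measuring HTG itself, so its optimum of pH 5.5 is the right condition, and the usual comparison applies.

1. Run both stocks in triplicate with inactive-HTG blanks. Keep the albumin, which appears to prevent the enzyme from becoming immobilised on paper.
2. Use two or three dilutions and incubation times to confirm that counts are proportional to enzyme amount and time.
3. Stop, wash and count all samples identically.
4. Subtract the blanks and divide old-stock counts by new-stock counts at equal protein.

If the difference holds in the linear range, report that the old stock has about half the specific activity of the new one, and give the replicate spread. You have no reason to change the pH.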